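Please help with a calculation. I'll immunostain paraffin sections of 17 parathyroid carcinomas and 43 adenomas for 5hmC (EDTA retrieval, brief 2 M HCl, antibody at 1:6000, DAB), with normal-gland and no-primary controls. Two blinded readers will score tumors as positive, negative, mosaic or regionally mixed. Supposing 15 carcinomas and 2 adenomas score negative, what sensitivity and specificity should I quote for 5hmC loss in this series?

The arithmetic depends on what a negative section means. DAB marks wherever antibody reached 5hmC in accessible DNA, so a pale area could reflect true loss, poor preservation or failed retrieval. It could also be fibrous tissue containing few nuclei. That deserves a thought because carcinomas tend to be larger, slower to fix and more fibrotic than adenomas, and a separate normal gland cannot vouch for each tumor block.

If carcinomas had not lost 5hmC at all, though, I would expect these artifacts to give mostly patchy staining, such as a pale center with a stained rim. Your readers would put those cases in the regionally mixed category. A wholly negative score requires failure throughout the tumor, and that would have to happen in most carcinomas while sparing nearly every adenoma. This is unlikely for a stable DNA modification exposed by both heat retrieval and acid. Readers can also distinguish tumor from fibrous bands and necrosis by morphology, and stained endothelial or stromal nuclei beside negative tumor nuclei will show that the section worked. Even if one negative carcinoma proved unevaluable, sensitivity would only move to 14 of 16, or 87.5%.

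You should quote a sensitivity of 88% (15 of 17) and a specificity of 95% (41 of 43) for distinguishing carcinoma from adenoma in this series. The exact 95% confidence intervals are approximately 64 to 99% and 84 to 99%, respectively. State that loss means a wholly negative tumor score, with positive, mosaic and regionally mixed tumors all counted as not showing loss.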